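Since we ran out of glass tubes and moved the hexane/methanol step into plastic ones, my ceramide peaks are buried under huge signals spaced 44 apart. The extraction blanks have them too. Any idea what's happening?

That is almost certainly polyethylene glycol (PEG) or a related surfactant, whose repeat unit is 44.026 Da. Given the timing and the dirty blanks, the solvents are probably stripping it from the new tubes or their caps. It ionizes very well, so it will suppress your ceramides as well as hide them. The other possibility is something that arrived with the switch, such as different tips, detergent-washed glassware or a contaminated solvent bottle.

To confirm, first inject clean reconstitution solvent to check for carryover. Then shake your hexane/methanol in a plastic tube for the usual time, dry it down and reconstitute it, alongside the same solvents handled only in glass. Autosampler vials will do for that control. If only the plastic blank has the series, it is the tubes. If both do, try fresh solvents and check the tips and evaporator needles.

The best fix is to return to glass with PTFE-lined caps. Borrow some, or scale down into 2 or 4 mL glass vials, rinsed with methanol and then hexane. Avoid anything that has been through the dishwasher. If you must use plastic, test a few brands of uncoated virgin polypropylene, prerinse them with both solvents, and keep contact to a few minutes.

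Before running more samples, flush the column to waste with your strong, isopropanol-rich solvent for 30 to 60 minutes and replace the needle wash. If the background lingers, change the guard column and clean the source inlet.

Re-extract the affected samples if you have material left, because blank subtraction cannot undo suppression. For irreplaceable ones, try silica solid-phase extraction, loading in chloroform and eluting ceramides with a few percent methanol in chloroform. Test it on a spiked dirty blank first, since shorter PEG chains may come through. Repeating the partition will not help, as PEG stays in the methanol. Trust the rescued data only where your internal standard signal returns to near its usual level.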